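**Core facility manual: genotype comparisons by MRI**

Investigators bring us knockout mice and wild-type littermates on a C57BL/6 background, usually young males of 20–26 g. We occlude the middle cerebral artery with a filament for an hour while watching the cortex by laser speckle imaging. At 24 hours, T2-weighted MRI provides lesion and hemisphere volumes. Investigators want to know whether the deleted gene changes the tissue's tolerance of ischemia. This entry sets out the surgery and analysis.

The most important decision is to preserve common carotid flow. Roughly one in two mice of this background has no basilar link to the posterior cerebral artery. Routine carotid clamping can therefore kill hippocampal and thalamic tissue and about double the lesion. An uneven share of such animals could pass for a genotype effect, whichever scanner measures it. Steps 3 to 5 must be used together.

1. Under approved anesthesia and analgesia, record a baseline speckle map. Loop a suture around the hyoid tip at the stylohyoid attachment and draw it gently rostrally for access.
2. Tie and cut the occipital artery, then move the posterior digastric belly laterally. This reveals the pterygopalatine artery and helps protect nearby nerves. Divide the external carotid between two distal ligatures to form a stump.
3. Put a slipknot on the pterygopalatine artery. Otherwise, collateral flow leaves ischemia shallow and variable.
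4. Select a 0.23 mm filament coated over 1.5 mm, since a longer coating can cover the posterior artery's origin.
5. Introduce it through the stump, controlling bleeding with suture tension. Advance until perfusion drops abruptly, then secure it. Keep both common and internal carotids free of clips and ties to sustain posterior flow.
6. Confirm a drop exceeding 80%. If it is smaller, check the tip position and slipknot.
7. After 60 minutes, remove the filament, seal the stump and undo the slipknot to restore flow.
8. Scan through the hippocampus and thalamus, because surface speckle cannot see them. Lesions there call for a review of coating length and carotid patency.
9. Correct for edema by reporting 100 × (contralateral hemisphere volume − surviving ipsilateral volume) / contralateral hemisphere volume.

Support comes mainly from one laboratory, and others report mixed outcomes. Pilot both genotypes to verify posterior sparing and set group sizes, and revalidate for other ages, weights, sexes or timings.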